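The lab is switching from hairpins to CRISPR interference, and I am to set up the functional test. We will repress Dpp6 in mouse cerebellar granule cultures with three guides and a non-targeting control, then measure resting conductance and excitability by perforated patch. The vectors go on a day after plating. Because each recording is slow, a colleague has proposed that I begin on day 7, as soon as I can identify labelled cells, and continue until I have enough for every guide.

Changing the silencing tool and the recording method leaves me with the same neurons. They are still changing electrically at days 8–10 and stabilise at about two weeks, when loss of DPP6 affects conductance much more. Starting on day 7 would dilute the mature effect with weak early ones, and any guide tested first could look useless. Daily controls would track the drift, but they cannot reveal an effect that has not developed. Expressing conductance per picofarad would not help either.

The most important decision is to record only on days 14–18 from plating. I will get my numbers by staggering extra preparations, with enough feeding and spare coverslips to keep each healthy that long.

First, I will pilot control and repressed cells at about days 10, 14 and 18. The timing evidence is slim and does not distinguish cell age from duration of silencing, and CRISPR interference may act at a different pace. I need non-targeting cells to fire strong trains without sodium channel blockers, and their resting potential and input resistance to have levelled off. Then I will fix the window before comparing guides.

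Next, I will rotate through all four conditions within that window. Once access resistance is steady, I will take G = ΔI/ΔV from small steps near rest and record capacitance, resting potential and threshold current.

Successful repression should depolarise cells, raise input resistance and lower threshold current without altering capacitance. Several guides may reach the same conductance floor, which I will estimate from these recordings.

Finally, I will check that the lost current rectifies outwardly and reverses near the potassium equilibrium potential, and that sensitivity to zinc, muscarine or pH 6.0 disappears. Acid also blocks sodium channels, so I will score it by conductance. DPP6 expressed from a promoter that the guides do not target should restore the resting properties.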